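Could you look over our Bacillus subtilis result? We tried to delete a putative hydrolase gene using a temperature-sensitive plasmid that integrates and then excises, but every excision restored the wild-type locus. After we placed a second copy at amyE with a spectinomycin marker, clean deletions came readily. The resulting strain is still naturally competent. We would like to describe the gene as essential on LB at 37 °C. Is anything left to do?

Yes, you need to try taking the second copy away. Your procedure required the mutant to arise, endure temperature shifts and compete with wild-type siblings. An extra copy could help with those hurdles even if ordinary growth does not need it.

1. Confirm that the amyE copy is the only intact one in your deleted strain.
2. Linearize an empty amyE vector carrying chloramphenicol resistance, and the same vector carrying your gene. Transform equal amounts into one batch of that strain.
3. Select on LB at 37 °C with chloramphenicol alone, allowing extra days for slow growers.
4. Patch for spectinomycin sensitivity, because doubly resistant colonies probably retain the gene. Check candidate nulls by PCR and Southern blot for an intact copy anywhere.
5. Compare verified replacements per microgram of DNA.

Similar yields mean that the gene is dispensable under these conditions, and you now have your null. Replacement only by the gene-carrying vector supports essentiality well. Sequence very rare nulls for suppressors. If neither vector works, the test says nothing, and you should turn to regulated depletion.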